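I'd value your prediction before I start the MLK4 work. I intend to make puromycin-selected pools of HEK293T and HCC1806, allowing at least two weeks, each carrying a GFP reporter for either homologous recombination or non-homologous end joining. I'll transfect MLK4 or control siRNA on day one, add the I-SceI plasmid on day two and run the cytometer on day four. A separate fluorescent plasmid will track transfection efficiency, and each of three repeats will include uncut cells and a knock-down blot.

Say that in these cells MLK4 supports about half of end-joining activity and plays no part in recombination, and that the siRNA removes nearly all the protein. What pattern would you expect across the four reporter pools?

Each reporter turns green when its I-SceI break is repaired by the relevant pathway, so I'd compare GFP-positive fractions after subtracting uncut background and correcting for transfection. MLK4 should be falling as cutting begins and low through most of the repair window, so nearly complete depletion should reveal most of its contribution.

Would weak recombination in HCC1806 hide anything? It could lower that pool's baseline and make the ratio noisier, but on your premise there is no MLK4 effect on recombination to conceal. Each pool is also compared with its own control siRNA, so differences in absolute repair efficiency between the lines drop out. Reduced end joining can divert a few breaks towards recombination, though I'd expect any rise to be modest.

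I'd therefore predict that both end-joining pools, HEK293T and HCC1806, will fall to roughly 50 to 60% of their control GFP frequency, while both recombination pools will stay at about their control level.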